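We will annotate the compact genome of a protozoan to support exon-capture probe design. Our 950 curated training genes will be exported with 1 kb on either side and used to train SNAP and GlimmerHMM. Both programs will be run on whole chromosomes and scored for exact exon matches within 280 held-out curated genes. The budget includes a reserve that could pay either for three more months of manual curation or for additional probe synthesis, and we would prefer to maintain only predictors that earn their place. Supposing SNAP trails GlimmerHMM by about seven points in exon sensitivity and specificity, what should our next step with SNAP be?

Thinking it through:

Would seven points be noise? With 280 genes, probably not, though that depends on their exon counts. Is the scoring unfair? Both programs face the same chromosomes and the same held-out loci. Scoring within those loci also avoids penalizing correct predictions of uncurated genes. Are 950 training genes too few? That is normally enough for SNAP, so I expect little from three more months of curation.

What exactly does SNAP learn from the export? It learns exons and introns from the annotations, and it treats the surrounding sequence as intergenic. Is that true here? In a compact protozoan genome, 1 kb will often reach into a neighboring gene. If only the central gene is labeled, the neighbor's coding sequence trains the intergenic model. The background then resembles coding DNA. Real exons stand out less, and both sensitivity and specificity can suffer.

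Would GlimmerHMM be hurt equally? I cannot assume so. It builds and uses its background models differently. Identical input files can therefore handicap one program more than the other. I think contaminated flanks are likely. I am less sure that they explain all seven points, but testing this should take only a day or so.

My next step would be to retrain SNAP on the same 950 genes with corrected flanks. Trim each flank before the nearest neighboring gene, using existing annotations, protein matches or long open reading frames. Where boundaries are unclear, use about 100 to 200 bases. Give GlimmerHMM the same corrected export and repeat the whole-chromosome comparison on the 280 genes.

Hold the reserve until that result is in. Keep SNAP if it closes the gap or recovers a useful set of true exons that GlimmerHMM misses. If it does neither, drop it. In either case, I expect probes to be the better use of the money.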